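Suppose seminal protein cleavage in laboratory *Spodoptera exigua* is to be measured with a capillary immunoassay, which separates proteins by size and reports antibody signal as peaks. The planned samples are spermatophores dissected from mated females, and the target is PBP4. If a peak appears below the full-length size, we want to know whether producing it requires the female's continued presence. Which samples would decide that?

A fragment peak records cutting that occurred before measurement. A dissected spermatophore has been exposed to both sexes' secretions throughout, so no detector can assign that cutting to one. Her contact must therefore end early. Remove her gently five minutes into copulation, and the living male completes his spermatophore outside her. Collect it when finished. A starting state is also needed, which virgin male accessory glands provide. PBP4 is still cleaved in external spermatophores, likely by a male protease. This material is known to suit immunoblots, so run both samples on your instrument and confirm the peaks by blot.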